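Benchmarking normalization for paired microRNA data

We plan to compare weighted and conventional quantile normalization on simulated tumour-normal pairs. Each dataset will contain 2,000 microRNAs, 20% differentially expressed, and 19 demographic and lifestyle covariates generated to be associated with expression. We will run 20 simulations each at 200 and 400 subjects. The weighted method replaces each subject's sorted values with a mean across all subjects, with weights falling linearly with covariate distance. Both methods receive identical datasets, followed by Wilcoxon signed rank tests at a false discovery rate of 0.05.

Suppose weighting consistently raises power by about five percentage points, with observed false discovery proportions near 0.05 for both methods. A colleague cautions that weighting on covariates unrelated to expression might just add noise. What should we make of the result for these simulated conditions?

We should take the result as a real advantage for weighted normalization under these simulated conditions: about five percentage points more power, with false discoveries still near the nominal rate.

The colleague's caution would apply if the covariates carried no information about expression. The weights would then favour arbitrary subjects, giving a noisier reference distribution with nothing gained in return. Here, however, all 19 covariates were generated to be associated with expression. Subjects who are close in covariate distance should tend to have similar expression distributions, so their weighted mean is a sensible target for normalization. Any noise that weighting adds is also already counted in the measured performance, and the method still comes out ahead.

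The comparison itself is fair. Both methods receive identical datasets and the same test, so the difference comes from normalization, and its consistency across 20 simulations at each sample size makes chance an unlikely explanation. With 400 truly differential microRNAs per dataset, five points amounts to roughly 20 additional true discoveries. Because the false discovery proportion stays near 0.05 for both methods, those discoveries are not being bought with a more permissive error rate.

We will report the mean paired difference in power and its Monte Carlo standard error at 200 and 400 subjects, alongside the false discovery proportions, and conclude that weighting performs better in this setting of informative covariates.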